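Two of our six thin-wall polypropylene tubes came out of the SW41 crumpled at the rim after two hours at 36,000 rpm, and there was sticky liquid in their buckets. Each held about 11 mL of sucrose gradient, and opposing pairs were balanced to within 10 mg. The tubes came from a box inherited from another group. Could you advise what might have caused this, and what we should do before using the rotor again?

Underfilling is the likeliest cause. Standard SW41 thin-wall tubes hold about 13.2 mL and need liquid within 2 to 3 mm of the rim for support. At 11 mL, the empty upper wall can fold inward and spill sucrose, and a marginal fill can explain why only two failed. Your balancing was fine.

The next possibility is that the inherited tubes are old, chemically damaged or the wrong type. Check the part number against the rotor manual (standard tubes are 14 by 89 mm), and inspect unused ones for cracks or discoloration. Moisture between tube and bucket can also cause collapse, as can a poor cap seal that exposes the sample to vacuum. Putting 11 mL of water in a spare tube will quickly show you how much wall was unsupported.

Before the next run:

1. Tell whoever looks after the centrifuge, log the incident and note which buckets were affected.
2. Wash the buckets and caps with warm water, a mild rotor detergent and a soft brush, disinfecting first with a rotor-compatible agent if the samples require it. Avoid bleach, alkaline cleaners and metal tools. Rinse with deionized water and dry upside down.
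3. Clean any residue from the rotor and chamber, and inspect for pitting, cracks or distortion. Any damage, or an imbalance error during the run, warrants a call to Beckman before reuse.
4. Replace worn gaskets, apply a light film of vacuum grease to them and lubricate the cap threads as the manual directs.
5. Test new tubes, properly filled with your sucrose solutions and balanced, under the same run conditions. Hang all six buckets in their numbered positions.

If a full, new tube fails, take the rotor out of use and have it inspected with its buckets. Otherwise, scale your gradients to about 12 mL, adjusting so that gradient plus sample reaches the right height, and top up with lysis buffer before the final balancing.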